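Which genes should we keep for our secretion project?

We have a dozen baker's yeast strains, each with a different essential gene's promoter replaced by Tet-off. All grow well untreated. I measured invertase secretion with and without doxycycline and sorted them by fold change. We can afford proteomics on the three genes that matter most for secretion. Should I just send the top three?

Not yet, because your ranking could bury the best candidate. Promoter replacement alone can cripple secretion despite normal growth and transcript, leaving little for doxycycline to reduce. Assay every strain beside the wild-type parent, with and without drug. Rank by repressed secretion divided by wild-type secretion, correcting for any drug effect on the parent. Wherever an untreated strain already falls short, integrate its gene with the native promoter and terminator, and require rescue before crediting that shortfall to the gene. How often this happens is uncertain, so check all twelve before choosing.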